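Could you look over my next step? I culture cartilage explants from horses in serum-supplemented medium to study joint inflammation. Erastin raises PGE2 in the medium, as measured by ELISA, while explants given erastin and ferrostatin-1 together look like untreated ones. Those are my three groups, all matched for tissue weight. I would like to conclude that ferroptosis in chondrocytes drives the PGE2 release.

The PGE2 in each well is what came with the medium, plus what the tissue made, minus what was removed. Ferrostatin-1 can reduce what healthy cells make, so a normal reading may be an undiminished erastin response on top of a lowered baseline. Whether that happens in horse cartilage needs testing.

Repeat your three groups alongside ferrostatin-1 alone and medium without tissue. Match serum and timing, and record viability. If the inhibitor alone matches untreated explants, your rescue reading holds.

Otherwise, the deciding ratio is co-treatment over inhibitor alone, provided both are quantifiable. Compare it with erastin over untreated by testing the interaction in a two-way ANOVA on log PGE2, blocking by horse. A ratio near one and clearly below the erastin ratio supports your conclusion, whereas similar ratios leave it open. Give concentrations and confidence intervals.

To claim release, erastin wells must also exceed tissue-free medium, because dying cells can stop consuming lipids already present. Then confirm with another inducer and, if feasible, a genetic rescue with its own baseline.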